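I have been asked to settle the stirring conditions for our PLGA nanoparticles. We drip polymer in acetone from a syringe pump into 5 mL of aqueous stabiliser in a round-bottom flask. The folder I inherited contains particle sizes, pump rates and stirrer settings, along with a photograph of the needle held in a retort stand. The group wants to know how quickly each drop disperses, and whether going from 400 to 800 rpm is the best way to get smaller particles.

The usual approach would be to assume that doubling the speed halves the mixing time and leave the needle wherever it sits. That ignores a potentially larger effect. At this scale, letting drops fall a few centimetres can shorten mixing about five- to eightfold, against three- to fivefold for doubling the speed. With weak stirring, the benefit can vanish, so I need to vary both together. Falling drops probably penetrate into the circulation, although that explanation is unconfirmed.

1. I will cross heights of 0, 2 and 3.5 cm with 200, 400 and 800 rpm, clamping the needle and measuring from the liquid surface.
2. I will backlight our flask inside a flat-sided water bath to reduce reflections.
3. Matching our solvents and volume, I will acidify a methyl red and thymol blue solution, then add one drop containing equivalent base. Each condition gets at least four films at 240 frames per second.
4. For every frame, I will calculate the standard deviation of normalised green intensity in a fixed region. Mixing time is the time to complete 95% of the approach to the mixed value, averaged from the last ten frames.
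5. I will compare differences with replicate scatter, since a gap of a couple of seconds may be noise.

Next I will make particles at the promising settings and measure size, polydispersity and yield. The fastest mixing need not give the best batch, so intermediate settings stay on my shortlist.

Those rough ratios rest on one geometry and a surrogate liquid, and I cannot promise them for acetone entering water. I will also recheck with the pump running continuously. The final protocol will state the height beside the rpm.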